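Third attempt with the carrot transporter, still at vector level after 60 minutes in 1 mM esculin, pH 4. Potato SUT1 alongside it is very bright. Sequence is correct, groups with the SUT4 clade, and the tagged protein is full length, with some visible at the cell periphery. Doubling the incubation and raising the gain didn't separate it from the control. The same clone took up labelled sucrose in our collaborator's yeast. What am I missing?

Most likely 1 mM esculin is too little. It suits high-affinity SUT1 but can leave a working, low-affinity SUT4 at vector level, so your bright control doesn't validate the negative. With a Km of, say, 8 mM, a transporter runs at only about a tenth of its maximum.

Try 8 mM, fully dissolved, in 25 mM phosphate or citrate at pH 5 for 60 minutes at 30 °C. This doesn't work for every SUT4, so check it alongside 1, 2 and 4 mM, with vector at each because background can rise too. Confirm that 20 mM sucrose partly inhibits uptake while glucose and sorbitol do little.

If it stays flat, your transporter may not carry esculin, or too little active protein reaches the surface in your strain. SUT4 proteins often go mainly to the vacuole, and peripheral signal can be cortical ER. One labelled sucrose experiment would separate these explanations:

- Send your actual transformants, with vector and SUT1 controls, to your collaborator. Measure uptake of about 1 mM sucrose at pH 5 over 1 to 10 minutes, using an invertase-deficient host if yours makes invertase.
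- If they take up sucrose while staying esculin negative at 8 mM, selectivity is the likely answer, and a useful result. Adding excess esculin tests whether it binds, though inhibition alone wouldn't prove transport.
- If they don't take up sucrose, switch to the collaborator's strain and expression construct, and compare tagged and untagged versions.

For routine work without isotopes, you could also try growth of SUSY7/ura3 on 2% sucrose, or use oocyte recordings for kinetics.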